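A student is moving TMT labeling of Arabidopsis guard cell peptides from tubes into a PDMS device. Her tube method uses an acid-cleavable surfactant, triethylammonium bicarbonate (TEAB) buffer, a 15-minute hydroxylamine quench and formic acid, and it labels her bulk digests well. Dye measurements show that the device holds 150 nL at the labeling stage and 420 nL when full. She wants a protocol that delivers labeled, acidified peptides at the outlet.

**1. What would a quickly scaled-down protocol get wrong?**

It would keep the hydroxylamine. When formic acid follows that reagent within PDMS, channels can darken and bubbles can form, pushing sample out of place and obstructing flow. Carbon dioxide from TEAB seems the natural explanation, but a Tris quench avoids the problem even with TEAB and 5% formic acid. She should therefore replace the quencher before touching the buffer or pressure. Tris stops labeling because its primary amine reacts with the remaining TMT.

**2. What should her protocol say?**

She first treats the channels for an hour with 0.01% dodecyl maltoside, then rinses and dries them. Albumin is unsuitable because it consumes label. She digests without protease inhibitors and labels for an hour, using TMT freshly diluted into 10% acetonitrile with 100 mM TEAB. Neat acetonitrile would escape through the polymer.

Next comes the essential change. She adds 200 mM Tris, pH 8, to a final 50 mM, which takes 150 × 50 / (200 − 50) = 50 nL. She shakes the device for one hour, since mixing alone may need about 20 minutes. She then adds 200 nL of 10% formic acid, giving 5% in 400 nL, which fits. After 55 minutes at 40 °C to cleave the surfactant, she pools the samples and desalts on C18.

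**3. How can she tell that it works in her device?**

The incompatibility is known only qualitatively, from a single platform, so she should photograph a reagent-only run. Chambers should look as clear after acid as after labeling. Otherwise, she repeats the run once without quencher and once without TEAB. She also adds an unlabeled peptide after the Tris hour, lengthening or strengthening the quench if it becomes tagged. For real samples, she sets TMT as a variable modification and reports fully labeled matches apart from partly labeled ones.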